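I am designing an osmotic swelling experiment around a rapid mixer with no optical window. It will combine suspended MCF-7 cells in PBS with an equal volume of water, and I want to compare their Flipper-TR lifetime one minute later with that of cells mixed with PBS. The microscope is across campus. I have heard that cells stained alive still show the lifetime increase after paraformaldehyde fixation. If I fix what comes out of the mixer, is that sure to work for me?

You have good grounds to expect it to, subject to one check in your own hands. Suspended MCF-7 cells that are stained alive, shocked hypoosmotically and fixed in paraformaldehyde do have longer lifetimes than controls fixed the same way. That difference most likely records how tension had changed lipid packing at the time of fixing.

Begin with a session at the microscope. Load the cells with 1 µM Flipper-TR for 40 minutes at 37 °C and split them between 1× and 0.5× PBS, about 274 and 137 mOsm/L. At one matched time point, image half of each and fix the remainder. You want the 0.5× cells to read higher in both the living and the fixed pair.

For the mixer runs, stain in the same way and concentrate on the clock. Fix an untreated aliquot, then fix water-mixed and PBS-mixed cells one minute after mixing. Take another set ten minutes later to look for recovery. Delay can cost you the whole signal: after compression, the rise in these cells is gone by that later time. Include a hand-mixed osmotic pair as your positive control.

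Use a final concentration of 4% paraformaldehyde for 15 minutes at room temperature throughout, and wash twice in PBS. To be on the safe side, omit permeabilization and cross campus soon afterward. Let the cells settle on poly-L-lysine, record the membrane at its equator, and fit the decay with two exponentials. Report whichever component holds most of the photons.

Present the water-mixed lifetime relative to the identically fixed, PBS-mixed control. Your osmotic pair cannot supply absolute tension, and you should not borrow a live-cell calibration for that purpose.

If the first session shows matching directions, go ahead with fixation at the mixer. If it does not, move the dilution onto the microscope stage and measure live.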